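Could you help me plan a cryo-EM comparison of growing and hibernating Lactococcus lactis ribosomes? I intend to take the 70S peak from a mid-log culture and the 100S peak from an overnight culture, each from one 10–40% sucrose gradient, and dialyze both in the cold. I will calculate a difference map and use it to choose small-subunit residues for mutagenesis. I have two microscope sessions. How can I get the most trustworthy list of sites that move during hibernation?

The dialyzed 70S fraction from growing L. lactis shows abundant 100S dimers on cryo-EM grids. That is known for at least one strain, so allow for it in yours. If you average such a sample as your growing state, you put paired ribosomes on both sides of the subtraction. Real differences could fade, and you could miss the residues you most want to mutate.

First, qualify the reference before using either session. Freeze some of the dialyzed mid-log sample, find areas with clear space between particles, and count a few hundred ribosomes. Only pairs connected 30S to 30S should go down as dimers. Make 2D class averages to establish that the contact is real.

Second, let that count determine the sample's role. If dimers turn up only occasionally, keep your design and give their frequency in the methods. If they are widespread, you need a different monomer reference. This organism dimerizes through long-form hibernation promoting factor, so I would begin by trying mid-log ribosomes from a strain lacking that protein or its C-terminal domain. Repeat the count on those. Do not take the grid numbers as a measure of hibernation in the culture, because they do not even give the proportions in your tube.

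Third, consider a dimer-rich 70S sample for the other map. It can deliver roughly one usable dimer for every two you get from the same number of stationary 100S micrographs, and the two kinds reportedly sort into the same 2D and 3D classes. Classify them together with their origins tracked, and combine them if both sources spread across the classes. Switch to manual picking if the software centers badly or keeps admitting monomers. Better resolution from this extra imaging and picking has not been demonstrated, so I would do it only if you run short of particles.

Give one session to the overnight 100S sample, and commit the other only to a reference that has passed the count.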